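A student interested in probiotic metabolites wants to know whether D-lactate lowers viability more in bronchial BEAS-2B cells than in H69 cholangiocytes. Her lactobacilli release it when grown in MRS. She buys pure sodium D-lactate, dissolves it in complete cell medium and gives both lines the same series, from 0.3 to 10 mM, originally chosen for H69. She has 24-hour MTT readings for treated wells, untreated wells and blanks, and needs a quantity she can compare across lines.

Start with what produces an absorbance. A well contains background B plus the untreated cell signal S, scaled by the fraction v left by the carrier liquid and the fraction f left by the test substance. Assuming these act independently,

A = B + S × v × f.

Untreated wells give U = B + S, so

(A − B)/(U − B) = v × f.

When the carrier is MRS, v depends strongly on both dose and line. It can reach one half near 3% in BEAS-2B, but only near 30% in H69. As v shrinks, dividing by it magnifies noise, and independence becomes doubtful. One must then measure v and compare lines only where it stays near one for both.

Here the compound was bought pure and dissolved in cell medium. The carrier is exactly what untreated wells receive, so v = 1 at every dose, giving

f = (A − B)/(U − B).

This is ordinary viability. She should plot 100 × f against concentration and compare the lines across her existing series, with confidence intervals from independent repeats.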